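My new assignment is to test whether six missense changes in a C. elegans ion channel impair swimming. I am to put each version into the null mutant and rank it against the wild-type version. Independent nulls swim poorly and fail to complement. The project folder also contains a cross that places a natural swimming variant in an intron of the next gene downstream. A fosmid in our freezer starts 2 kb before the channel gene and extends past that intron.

Before I can rank anything, I need a wild-type transgene that restores swimming. Without one, harmless and damaging substitutions will look equally dead.

The freezer clone is tempting because it covers the variant. Yet that cross could detect only differences between its parents. It hints at distant regulation while leaving any shared elements unlocated, and 2 kb upstream could be far too little.

I will start with overlapping fosmids that can recombine in the array, covering about 25–40 kb on each side and the entire neighboring gene. Each goes in at about 10 ng/µL with a fluorescent marker. Single fosmids, a compact construct and the marker alone go in alongside. I need at least three lines per mixture, each assayed at least three times.

If only the combination works, I will confirm that disrupting the channel abolishes rescue, then trim each end, since these distances are borrowed from one locus and may be generous. If nothing works, I will extend the span or try complex genomic carrier DNA. The six substitutions go into whichever design reliably rescues.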